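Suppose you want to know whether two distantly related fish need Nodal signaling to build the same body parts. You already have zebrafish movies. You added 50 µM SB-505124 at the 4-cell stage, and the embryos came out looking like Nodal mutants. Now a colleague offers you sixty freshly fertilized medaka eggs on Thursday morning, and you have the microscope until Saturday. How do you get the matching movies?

You begin by leaving the drug in the freezer until the afternoon. I know that dosing early feels thorough, but medaka given this compound before the blastula stage disintegrate. Copy your zebrafish schedule and you should expect to film debris.

So tease the eggs apart, keep their chorions on, and hold them in plain embryo medium at 28 °C. After six to eight hours, look at them. You want blastulae, stages 10 to 11. Put any stragglers aside, and don't drift into gastrulation, because by then Nodal has already acted.

Now add the inhibitor to 7.5 µM, which is 1.5 µL of 10 mM stock in 2 mL. Yes, about a seventh of your zebrafish dose is enough, even with that tough chorion. Leave it in, give siblings solvent alone, and film until about 45 hours after fertilization. By late segmentation you should see missing somites, severe central nervous system defects and often a single eye.

We don't know why younger embryos fall apart, or exactly how often, so keep a separate tally of losses. If only your treated wells suffer, question your staging first.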